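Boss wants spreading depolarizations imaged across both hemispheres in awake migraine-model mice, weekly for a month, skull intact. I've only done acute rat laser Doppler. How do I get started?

I'd use widefield reflectance imaging through a clear-skull window in head-fixed mice. Spreading depolarizations produce large optical changes moving at roughly 2 to 5 mm per minute, so an LED and a camera are enough.

1. Get approval for survival surgery, head fixation and repeated awake induction, and arrange to watch someone's headplate surgery. That will be your main new skill.

2. Choose the trigger before ordering mice. Optogenetic induction suits weekly sessions because it works through bone, but requires ChR2 from a cross or a virus. KCl generally needs thinned skull or a burr hole and is harder to repeat cleanly. Spontaneous events are too rare to rely on.

3. Under isoflurane with analgesia, expose, clean and dry the dorsal skull, glue a headplate around both hemispheres, and let it set. Apply NOA61 optical adhesive and a coverslip, remove every bubble, then UV-cure just until solid with the eyes shielded. Clear dental cement and cyanoacrylate work well in some labs, but set on their own and can lock in blind patches. Skip urea/detergent clearing, which can cloud within weeks. Allow at least a week for recovery, then another for habituation.

4. Set up a monochrome camera with a field of about 12 mm and diffuse 530 nm illumination. Record at 5 to 10 frames per second with fixed exposure and gain, filter out the stimulation light, and shield the eyes.

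5. Record ten minutes of baseline, then stimulate with 470 nm light over a spot about 1 mm wide. Start around 1 mW for ten seconds and step up toward 10 mW, waiting a few minutes between attempts. Thresholds vary with expression and skull, so pilot this. Record for an hour afterward.

6. Divide frames by baseline and measure threshold, speed and extent. A wave normally stays in its own hemisphere, so the other side provides a comparison unless you trigger both.

Start with two or three mice. Window results vary between labs, so check weekly that vessels stay visible for the full six weeks, then confirm the DC potential shift in a terminal experiment. Include wild-type littermates and shams, since repeated induction and window aging can shift thresholds. Familial hemiplegic migraine mutants can have seizures or prolonged deficits, so agree on stopping criteria beforehand.

Add laser speckle if you want blood flow comparable to your Doppler data, or GCaMP if you need a neuronal readout.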